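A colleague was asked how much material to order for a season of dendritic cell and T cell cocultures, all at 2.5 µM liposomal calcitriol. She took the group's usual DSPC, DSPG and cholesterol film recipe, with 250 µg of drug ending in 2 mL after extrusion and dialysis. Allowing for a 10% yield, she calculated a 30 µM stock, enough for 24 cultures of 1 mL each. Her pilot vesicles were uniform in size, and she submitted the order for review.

Budgeting with a cautious yield is normal practice, but even 10% is about five times too generous for calcitriol in DSPC and cholesterol. Roughly 2% is realistic, and uniform vesicles are no evidence of drug content.

Stock concentration in µM is 2.4 × micrograms added × fraction retained / final milliliters. Hers would be about 6 µM, enough for fewer than five cultures. Ordering more would not solve this, because the stock would still make up about 40% of every well. A cationic version would load just as poorly.

She should order unsaturated DOPC in place of DSPC. Retention near 60% would give about 180 µM, so each culture would need 14 µL and a batch would supply about 140 cultures. Size and zeta potential should barely change.

Because these yields are not widely confirmed, she should make one batch before buying in bulk. Reversed-phase chromatography of drug and lipid before extrusion and after dialysis, corrected for volume, will give her actual recoveries. The budget should also cover assaying every later batch and making matched empty controls.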